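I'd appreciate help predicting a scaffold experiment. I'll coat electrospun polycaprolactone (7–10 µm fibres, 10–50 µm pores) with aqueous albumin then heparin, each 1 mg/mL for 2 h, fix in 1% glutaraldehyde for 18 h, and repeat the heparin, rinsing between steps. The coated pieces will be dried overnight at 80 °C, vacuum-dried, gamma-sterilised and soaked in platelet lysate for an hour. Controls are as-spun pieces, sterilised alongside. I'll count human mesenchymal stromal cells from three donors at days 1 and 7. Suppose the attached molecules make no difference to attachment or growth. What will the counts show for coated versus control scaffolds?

The coated pieces will probably carry fewer cells, especially by day 7, even if the coating itself does nothing. Polycaprolactone melts at about 60 °C, so a night at 80 °C will fuse the fibres and collapse most of the pores. A thin layer of crosslinked albumin is unlikely to preserve that structure.

You would be comparing a shrunken, film-like piece with an intact fibrous control that traps more seeded cells and offers more growing surface. The size of the gap depends on seeding and infiltration, but it would reflect heat damage.

Vacuum-dry at room temperature instead, give controls the same rinsing and drying, and confirm the fibre structure by SEM.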